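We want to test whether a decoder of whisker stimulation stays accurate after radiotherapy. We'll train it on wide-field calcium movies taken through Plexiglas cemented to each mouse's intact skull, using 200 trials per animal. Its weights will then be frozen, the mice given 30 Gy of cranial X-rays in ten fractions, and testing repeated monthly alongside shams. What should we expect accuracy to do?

Notice that a component of your recording system gets treated between training and testing. When an intervention changes the conversion of biology into signal, the output shifts even if the biology of interest doesn't. For example, inhibiting the cholesterol-processing enzyme ACAT stockpiles its substrate, so product formation after washout overstates how much enzyme has recovered.

Your conversion depends on the window, and here I'd expect the bias to run the other way. Blur, background and poorer signal-to-noise would make test movies less like training movies. Accuracy would probably fall further than in shams, tempting you to announce that sensory representations had deteriorated. They might have, but you couldn't tell how much of the fall was theirs.

Your regimen can degrade an already implanted Plexiglas and dental cement window. That rests on pilot observation, with no known mechanism or size, and unexposed sham windows can't supply a correction. Irradiate first, implant roughly 7–14 days later if scalp and weight allow, and use a separate, age-matched unirradiated cohort in place of the baseline. Train decoders around day 28 after the last fraction, then compare their stability between cohorts at days 56 and 84. If pretreatment training is indispensable, first establish that irradiated and sham windows remain optically equivalent in living mice for the whole follow-up.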